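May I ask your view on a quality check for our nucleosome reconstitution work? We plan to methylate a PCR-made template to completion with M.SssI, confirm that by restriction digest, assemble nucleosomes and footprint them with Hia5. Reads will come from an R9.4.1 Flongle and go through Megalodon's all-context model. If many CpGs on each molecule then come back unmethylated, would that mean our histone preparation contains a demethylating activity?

Suspect the caller first. Hia5's 6mA shifts the pore current, and on amplified DNA labelled in vitro this model's single-read CpG calls are hardly better than chance. Nanopolish and nanoHiMe lose little. Your footprinted arrays may carry a different label density, so test it directly. Sequence methylated and unmethylated template, each with and without Hia5 and with no histones, and run both Megalodon and nanopolish. If Megalodon falls behind only with Hia5, use nanopolish for the arrays. Investigate the histones only if the loss persists with a caller that passes those controls.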